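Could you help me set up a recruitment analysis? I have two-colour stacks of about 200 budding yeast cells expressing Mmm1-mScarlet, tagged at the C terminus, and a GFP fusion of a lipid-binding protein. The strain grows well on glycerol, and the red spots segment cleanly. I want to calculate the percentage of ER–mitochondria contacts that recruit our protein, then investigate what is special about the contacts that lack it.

In roughly a quarter of cells, C-terminally tagged Mmm1 forms some foci away from mitochondria, without detectable ERMES partners. These could fill your "contacts without recruitment" class, even in a strain that grows well.

Rebuild the denominator first. Tag endogenous Mdm34 at its C terminus, keep your GFP fusion, and add a blue mitochondrial matrix marker. Collect whole-cell stacks at 0.2–0.3 µm spacing, retain foci touching mitochondria in individual slices, and divide the GFP-positive retained foci by all retained foci. Your existing images establish only recruitment to Mmm1 foci.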